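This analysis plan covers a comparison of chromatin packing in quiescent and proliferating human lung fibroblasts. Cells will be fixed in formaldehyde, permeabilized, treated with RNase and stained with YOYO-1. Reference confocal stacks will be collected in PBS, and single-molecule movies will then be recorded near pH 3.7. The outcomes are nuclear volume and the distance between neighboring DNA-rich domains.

Only nuclei acidified gradually will enter the analysis. Direct exchange into acid can remove roughly 40% of nuclear volume within ten minutes, despite fixation and low salt, and also gives poorer localizations. Samples will therefore be sealed in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose for three to five hours, until a parallel preparation approaches pH 3.7. Because the shrinkage estimate comes from one cell line, we will compare confocal volumes of the same nuclei before and after acidification in both groups.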